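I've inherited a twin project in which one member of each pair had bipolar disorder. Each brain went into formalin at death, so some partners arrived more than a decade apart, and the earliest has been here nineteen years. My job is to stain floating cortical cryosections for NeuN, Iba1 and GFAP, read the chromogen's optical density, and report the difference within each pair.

Before anything else, I need a NeuN antibody that demonstrably stains the nineteen-year tissue. I'll start with Abcam ab104224, the mouse monoclonal, at 1:5,000, because it can tolerate about twenty years of fixation. Rabbit ab177487 is monoclonal too, yet can go nearly blank by five years despite working at one. A trial on recent tissue alone would falsely reassure me.

I'll run the earliest and latest brains together, with hot citrate retrieval and 18 hours in primary at room temperature. Watching both in nickel-DAB will give me one development time, probably around ten minutes. If only the old sections are empty, I'll check cresyl violet and change antibody.

Can I then simply subtract one twin from the other? No, because pairing leaves storage unmatched. The twin who died first may have weaker NeuN, Iba1 and Nissl but stronger GFAP. For each marker, I'll regress the affected-minus-unaffected difference on the difference in fixation years, remembering that this is entangled with age at death. The evidence is modest and labs disagree, so I'll check the trends in age-matched controls.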